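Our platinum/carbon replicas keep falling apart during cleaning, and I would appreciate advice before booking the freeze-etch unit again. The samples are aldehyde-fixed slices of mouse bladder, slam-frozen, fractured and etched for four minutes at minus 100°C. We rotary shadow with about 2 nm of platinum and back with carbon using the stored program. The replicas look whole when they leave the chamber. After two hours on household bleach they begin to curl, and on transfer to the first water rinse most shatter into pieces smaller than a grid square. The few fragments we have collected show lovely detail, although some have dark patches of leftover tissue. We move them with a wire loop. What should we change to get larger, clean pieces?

Most likely, partly digested tissue is curling the replica, and the surface tension jump from bleach to water finishes it off. Fixed bladder is rich in collagen and elastin, and the dark patches show that digestion is incomplete.

Trim the slices thin, start on bleach diluted about 1:10, and step up to full strength, allowing several hours or overnight with a fresh change. If tissue persists, try 2.5% SDS at 60°C overnight before bleaching.

Stop using the loop. Keep each replica in one well of a spot plate and exchange the liquid beneath it with a fine pipette, reaching water in five or six steps of a few minutes each. Rinse three more times, then pick up from below on a Formvar-coated grid.

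The other suspect is thin carbon, since a stored program can deliver less as the source wears. Check the actual deposit and aim for 10 to 15 nm. Cracking around dark patches points to tissue, whereas clean areas breaking during gentle exchanges point to carbon.

On the next run, coat one replica with a drop of dilute collodion in amyl acetate before thawing, as insurance. It holds the film together during cleaning and dissolves in amyl acetate once on the grid. Before booking, time the digestion on spare fixed slices.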